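A large circular plasmid sits in the well of a pulsed-field gel until you open it with a nuclease. Then it may run straight onto the band of a similarly sized linear plasmid. You see one band, and you miss a plasmid.

Biochemists studying the protein LC3B have similar trouble. They measure its attachment to lipid by a faster band, but in purified reactions a soluble intermediate can run there too, exaggerating the product. Both methods ask position to prove identity.

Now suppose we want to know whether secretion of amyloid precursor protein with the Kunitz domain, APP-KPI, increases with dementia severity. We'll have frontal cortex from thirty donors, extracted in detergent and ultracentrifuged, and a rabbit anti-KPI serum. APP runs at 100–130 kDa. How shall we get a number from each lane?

Our size range can be shared as well. Full-length APP is our hidden plasmid, lying over the secreted forms. Just beneath, near 100 kDa, there may be another band, whose identity is unresolved. Add it all up and we overestimate secreted protein, perhaps inventing a trend. Spinning separates the LC3B forms, but our detergent keeps full-length APP dissolved.

So we bring in mouse cleavage-specific anti-sAPPα, in another colour. Find its upper band and box only the KPI signal overlapping it. Omit the 100 kDa band, which neither sAPPα nor sAPPβ antibodies recognise. Call your number APP-KPI immunoreactivity, and for secretion, measure the upper band from each cleavage-specific antibody.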